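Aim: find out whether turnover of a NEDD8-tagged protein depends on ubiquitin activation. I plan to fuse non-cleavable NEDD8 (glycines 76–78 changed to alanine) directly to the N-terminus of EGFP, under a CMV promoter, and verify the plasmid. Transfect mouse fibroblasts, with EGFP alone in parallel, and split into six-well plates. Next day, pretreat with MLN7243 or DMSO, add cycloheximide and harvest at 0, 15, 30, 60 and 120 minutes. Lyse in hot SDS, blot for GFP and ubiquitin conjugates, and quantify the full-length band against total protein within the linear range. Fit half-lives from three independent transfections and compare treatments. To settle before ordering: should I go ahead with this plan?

The number I would be fitting is loss of the full-length band, so I need to consider whether anything besides degradation could remove it. Cleavage by a NEDD8 protease is the first candidate. Changing glycines 76–78 disrupts the normal processing site and removes the neighbouring glycine pairs, which should also prevent the NEDD8 from being released and attached to cullins. Residual clipping, or translation starting at EGFP's own start codon, would give a product roughly 9 kDa smaller, easily separated from the band being measured.

The fusion could also move into aggregates or up the gel as ubiquitinated forms. Hot SDS should recover most insoluble material and stop enzymes acting after lysis. A substantial pool of modified but undegraded fusion would probably appear as a ladder or smear on the same GFP blot, so neither route is likely to pass unnoticed as turnover.

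Next I wonder whether the drug comparison could mislead. Unchanged decay would mean little if MLN7243 had not worked, but the ubiquitin conjugate blot checks that directly. Stabilisation would not prove that the fusion itself is ubiquitinated, but the stated question is only whether turnover requires ubiquitin activation. Pretreatment may raise the starting amount, which fitting each curve separately accommodates. Cycloheximide can deplete free ubiquitin, although a two-hour chase limits that risk.

That short chase could leave a stable protein's half-life as only a lower bound. Even so, decay in DMSO against a flat inhibitor curve would answer the question, and extending both drugs in advance would add toxicity. EGFP alone shows whether any instability comes from the tag.

I am fairly confident that none of these risks warrants a redesign, and I would order the construct and go ahead as planned.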